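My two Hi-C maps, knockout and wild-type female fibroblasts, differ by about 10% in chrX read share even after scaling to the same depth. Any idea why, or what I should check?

My best bet is that the cultures differ in X copy number. Female fibroblast lines often lose or gain an X in some cells, especially after cloning or immortalization, and losing one in 20% of diploid cells would lower the share by about 10%. Scaling to equal depth leaves that proportion unchanged.

I'd check these in order, starting with each chromosome's knockout to wild-type ratio in 1 Mb bins. Use deduplicated, unbalanced counts, since balancing hides coverage differences, and normalize to the autosomal median.

1. If X alone shifts evenly, suspect a mixed population, whereas a sharp step suggests a partial deletion or duplication. If you have phased SNPs, see whether one homolog accounts for it. Once DNA confirms it, the fix is an earlier passage or clones with matching karyotypes.

2. If several autosomes also move in distinct steps, the lines have broader karyotype differences. In a near-tetraploid line, one X lost from 40% of cells gives the same 10%. Use matched lines, or restrict comparisons to chromosomes with equal copy number.

3. If the ratios track GC content or restriction site density, suspect library preparation or processing. Compare cis fractions and duplicate rates, and rerun both with the same reference and filters. Count read ends, so that cis and trans contacts contribute equally. A replicate prepared side by side should show whether it is technical.

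4. The knockout may be changing how many contacts you recover from the inactive X. Cis pairs can overcount that chromosome by an amount that differs between lines, mimicking the even shift in 1. That is most plausible for a gene involved in its silencing or structure, and should show up as altered folding too. Recompute the X share from trans pairs only. If the gap disappears, suspect contact recovery, and if it stays, copy number is more likely.

The deciding test is ddPCR for two or three X loci against autosomal references, or low-pass sequencing, on DNA from the same passage. X DNA FISH on about 200 nuclei per line is a good fallback and shows mixtures directly. Meanwhile, you can compare balanced observed/expected maps, but balancing won't correct a changed mix of active and inactive Xs.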